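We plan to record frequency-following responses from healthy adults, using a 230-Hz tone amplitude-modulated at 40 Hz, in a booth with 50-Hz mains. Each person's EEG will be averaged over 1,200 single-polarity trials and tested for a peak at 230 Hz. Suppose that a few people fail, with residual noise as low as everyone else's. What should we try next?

Poor recording quality is the natural suspect, but these averages are no noisier than the successful ones. Consider instead that everyone must qualify on a single feature. Such a rule loses whichever true cases express that feature weakly. In tiny immune cells, for example, electrical leak distorts the voltage at which proton currents reverse, so insisting on the textbook value would probably discard many valid recordings.

Our required feature is the carrier peak, yet this tone also contains sidebands at 190 and 270 Hz. For uncertain reasons, an occasional healthy listener responds detectably at a sideband alone, and we would count that person as a nonresponder.

The next step is therefore to reanalyse everyone at 190, 230 and 270 Hz, all of which avoid mains harmonics. Divide the power at each by the mean of 20 neighbouring bins, omitting other response frequencies and mains lines. Accept any ratio above 4.54, which corresponds to 0.05/3, and record which frequency passed. Report "not detected" only if all three fail.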